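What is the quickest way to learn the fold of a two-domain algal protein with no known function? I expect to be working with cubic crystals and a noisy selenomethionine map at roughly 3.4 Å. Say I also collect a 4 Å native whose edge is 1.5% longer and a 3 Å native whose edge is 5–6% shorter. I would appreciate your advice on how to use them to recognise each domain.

Choose your first cross-crystal averaging partner by its cell, which means the 4 Å native. Picking by resolution can leave you with nothing to trace. In at least one protein with two domains and cubic crystals, the close cell brings out an identifiable domain, while by report the sharper, contracted cell gives unusable maps.

Make sure that native is non-isomorphous, highly redundant and strong in its outer shell. Average with one approximate mask and an assumed operator. Matching runs with the 3 Å native and with no partner will show, through map connectivity, whether your protein follows suit.

If it does, assign what domains you can, then place each domain's averaged density separately in the 3 Å crystal by molecular replacement. Density may locate a poorly fitted domain that coordinates miss. Try a borderline top hit (Z about 6) if it lands near the confident solution, and build only when combined phases clarify both domains.

Start with the 4 Å partner, and submit the completed 3 Å domains to the fold search.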